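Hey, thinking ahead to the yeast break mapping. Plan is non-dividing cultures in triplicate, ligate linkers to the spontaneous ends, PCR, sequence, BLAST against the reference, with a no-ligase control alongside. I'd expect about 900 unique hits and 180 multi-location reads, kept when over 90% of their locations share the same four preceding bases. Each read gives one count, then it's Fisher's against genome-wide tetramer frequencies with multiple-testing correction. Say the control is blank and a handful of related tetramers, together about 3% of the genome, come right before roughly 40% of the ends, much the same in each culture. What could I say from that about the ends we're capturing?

The 180 multi-location reads are the part I'd check, since repeats such as rDNA or Ty elements could keep contributing the same preceding bases. But each read counts only once, however many places it matches, and your 90% rule means that its tetramer is nearly unambiguous even when its location isn't.

They're also only a sixth of the data. Of 1,080 ends, 40% is about 430. Even if every one of the 180 carried a favoured tetramer, dropping them would leave about 250 among the 900 unique hits. That's 28% against a background of about 3%, so the enrichment would fall from roughly thirteenfold to ninefold. Repeats can't be creating the preference, and showing the unique-only figure alongside the total will make that clear.

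So you could say that the ends you capture are strongly and reproducibly sequence-biased, with a large fraction lying immediately after a small family of related tetramers. The blank control supports their being ligation-dependent products, the agreement between cultures argues against a chance PCR jackpot, and an effect that size will easily survive multiple-testing correction.

I'd word it as a property of the linker-ligatable ends recovered from non-dividing cells. It points towards a sequence-selective process generating those ends, though the motif alone won't identify that process. Align the flanking sequences at the junction and make a logo to see which positions carry the preference.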